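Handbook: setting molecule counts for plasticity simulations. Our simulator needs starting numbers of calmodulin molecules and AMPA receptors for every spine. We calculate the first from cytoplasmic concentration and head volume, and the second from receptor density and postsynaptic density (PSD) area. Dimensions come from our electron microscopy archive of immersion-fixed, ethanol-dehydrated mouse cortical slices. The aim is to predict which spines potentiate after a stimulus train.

1. Multiply head volume by 1.81 (diameter by 1.22) before calculating calmodulin numbers. This processing can shrink heads, so raw volumes may omit almost half the molecules.
2. Calculate receptors from unscaled PSD area. PSDs appear to resist shrinkage, so enlarging them too would add about 50% more receptors.
3. Calibrate head areas and PSD lengths independently, using tissue split between our protocol and high-pressure freezing. These defaults are provisional, and published findings conflict.
4. Repeat the simulation with raw volumes, because spines near the potentiation threshold may change category.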